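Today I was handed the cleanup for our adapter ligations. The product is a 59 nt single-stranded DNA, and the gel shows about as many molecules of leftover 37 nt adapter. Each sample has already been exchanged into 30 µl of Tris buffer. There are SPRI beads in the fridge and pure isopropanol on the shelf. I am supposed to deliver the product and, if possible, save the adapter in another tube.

The usual move is to add plenty of isopropanol and assume both oligos bind, but that overlooks how steeply binding depends on length. At 7.5% PEG and 41% isopropanol, I should keep roughly four fifths of my product and only a tenth of the adapter. That gap gives me my separation.

For sample volume X and isopropanol percentage Q, the total is V = X/(0.625 − Q/100), here about 140 µl. Beads in 20% PEG and 2.5 M NaCl make up 0.375V, so I need 52 µl of beads and 57 µl of isopropanol. I must pipette carefully, since three extra percentage points could nearly double adapter carryover.

The adapter will mostly be in the supernatant. Recalculating for 54.5% with the original 30 µl tells me to add another 88 µl of beads and 147 µl of isopropanol to capture it. Any product missed earlier will come along too.

Before committing samples, I will measure recovery of each oligo alone at 38%, 41% and 44% by fluorometry. Mixtures can behave differently, so I will also run mine on a gel.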